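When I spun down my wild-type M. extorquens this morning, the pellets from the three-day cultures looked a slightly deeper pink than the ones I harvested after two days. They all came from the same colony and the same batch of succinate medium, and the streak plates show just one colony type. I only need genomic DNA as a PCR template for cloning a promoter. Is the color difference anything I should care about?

No, that's normal. The pink comes from carotenoids, and older, stationary-phase cultures often look a little deeper in color. With one starting colony and uniform streaks, there's no reason to suspect contamination.

Either harvest will give good PCR template, so go ahead with your usual Gram-negative genomic prep. The genome is GC-rich, so use about 10 ng with a high-fidelity polymerase and its GC buffer or 3 to 5% DMSO.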